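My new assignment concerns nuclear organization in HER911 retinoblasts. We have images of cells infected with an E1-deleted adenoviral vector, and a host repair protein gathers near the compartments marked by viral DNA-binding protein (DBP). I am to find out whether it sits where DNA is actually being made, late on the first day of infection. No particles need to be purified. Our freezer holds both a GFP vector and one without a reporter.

This needs a pulse of a DNA precursor, and my reflex would be ethynyl-deoxycytidine (EdC) followed by a copper click reaction. In HER911, as in HEK293, that leaves viral compartments near background although replication continues. I could wrongly decide that our protein gathers at idle sites. The cells' kinases may activate EdC poorly, though that is unproven.

So the pulse has to be 5-vinyl-2′-deoxyuridine (VdU), and the stain has to be acridine orange–6-methyl-tetrazine (AO-6MT). Conventional tetrazine dyes can miss VdU entirely, whereas this one slips between the bases and reacts much faster. Its spectrum overlaps with GFP, so I will thaw the reporterless vector.

My order of work is as follows.

1. I infect HER911 cells on coverslips and supply 50 µM VdU between hours 16 and 20. The first run also includes lower doses and infected wells without analog.
2. At hour 20, I give 15 minutes of 3% paraformaldehyde, 10 minutes of 25 mM ammonium chloride, and 5 minutes of 0.5% Triton X-100.
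3. I immunostain DBP in red and the repair protein in far-red.
4. I leave the coverslips in freshly made 50 µM AO-6MT in PBS at 37°C for 4 hours.
5. I confirm that DBP compartments are brighter in the probe channel with VdU than without it. If they stay dark while a positive control stains, I question incorporation before drawing any biological conclusion.
6. I compare infectious yields with and without VdU to see how much the label disturbs the system.

Only then will I measure overlap between the repair protein and new DNA. A movie is tempting, but prolonged AO-6MT exposure stalls replication in living cells that contain VdU. Any time course will therefore come from separately fixed coverslips.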